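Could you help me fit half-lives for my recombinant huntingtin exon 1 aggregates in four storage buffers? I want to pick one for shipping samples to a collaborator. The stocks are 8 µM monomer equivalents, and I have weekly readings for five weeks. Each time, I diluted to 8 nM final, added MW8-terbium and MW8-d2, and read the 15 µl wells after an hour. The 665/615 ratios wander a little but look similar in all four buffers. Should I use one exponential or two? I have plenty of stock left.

Hold off on fitting, because these readings probably contain no information about decay. Your 8 nM is about fivefold below the rough 40 nM detection limit for MW8/MW8 TR-FRET. Flat curves would appear whether the aggregates survived or vanished. Compare your first readings with antibody-only wells, and discard the fit if they do not exceed the blank mean plus three standard deviations.

Next, titrate fresh aggregate twofold from a few micromolar to about 20 nM. Expect around two usable log units, but trust your own curve, since the limit is thinly documented and can vary between setups.

Then repeat the time course at about 800 nM final, provided that it lies in the proportional region. Two half-lives would leave 200 nM, which is still measurable. Dilute stocks fivefold in buffer with albumin and Tween-20, and mix 7.5 µl with 7.5 µl containing 2.5 ng donor and 25 ng acceptor.

Fit the blank-subtracted, in-range values to a single exponential first, and calculate the half-life as ln(2)/k. If you must measure at much lower concentrations, switch to washed electrochemiluminescence.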